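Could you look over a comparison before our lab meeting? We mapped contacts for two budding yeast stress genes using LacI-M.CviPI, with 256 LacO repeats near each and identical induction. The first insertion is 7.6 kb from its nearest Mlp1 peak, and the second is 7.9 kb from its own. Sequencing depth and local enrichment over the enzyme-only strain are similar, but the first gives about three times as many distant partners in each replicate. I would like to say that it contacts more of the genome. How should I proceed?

Go ahead with the direct comparison. Counts become misleading when one array sits within roughly 3 kb of a pore attachment site, where restricted motion probably hides most faraway partners, while the other has room to move. Yours are both in the 7–9 kb working range and differ by only 300 bases, so neither needs relocating.

1. Process both datasets identically, tallying reads in nucleosome-depleted regions. Require a log2 fold change above 0.7 and an adjusted P below 0.05 against your enzyme-only strain.
2. Total the hits that lie on other chromosomes or more than 30 kb away, and show each total beside its anchor distance.
3. For each partner set, calculate the share bound by Mlp1 and compare it with the share among all nucleosome-depleted regions.
4. Verify several pairs with targeted 3C, since Hi-C usually misses these contacts.

At the meeting, say that the first viewpoint detects about three times as many long-distance partners at matched spacing. As with any pair of insertions, local chromatin context may contribute to the difference.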